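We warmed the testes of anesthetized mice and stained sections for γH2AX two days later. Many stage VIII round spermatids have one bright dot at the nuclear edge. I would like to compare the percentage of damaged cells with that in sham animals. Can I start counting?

Most people would count dots within DAPI outlines, trusting no-primary and sex-body controls. Neither control exposes antibody binding to the adjacent acrosome. Such cross-reactivity remains unconfirmed, and labs disagree on whether round spermatids show this signal, so check yours.

Add peanut agglutinin and inspect single confocal planes from shams, stage by stage. Where γH2AX tracks the acrosome, exclude that structure plus a margin for optical blur in both groups. Elsewhere, keep whole nuclei. If you include elongating spermatids, match their steps, because they naturally contain real γH2AX.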